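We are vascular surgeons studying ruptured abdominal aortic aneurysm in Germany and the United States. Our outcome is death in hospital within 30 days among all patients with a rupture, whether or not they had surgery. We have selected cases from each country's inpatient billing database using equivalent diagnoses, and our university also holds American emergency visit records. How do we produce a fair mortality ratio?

Find out where each country records a patient who arrives with a rupture and dies before admission. Germany normally bills such early deaths as inpatient stays, but American hospitals may submit outpatient claims. Equivalent diagnoses can then make Germany look worse merely because its database captures more of the fatal cases.

In the American emergency records, count deaths without admission with rupture as the first-listed diagnosis. Add this number to both the American inpatient deaths and the inpatient cases before dividing. Leave out emergency patients sent to another hospital, who should be counted there. Standardize by age and sex, and give the ratio with and without the addition.

Support for this correction comes from myocardial infarction in these two countries, so its size for aneurysms needs checking in your own data. See whether the shares of deaths on day zero converge after the addition. Separately, remove all same-day stays, fatal or not, from both original inpatient files and see whether the ratio is similar. Deaths before arrival remain uncounted either way.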